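When activating a fly's "brain-specific" neurons produces extra sleep and then less, it is tempting to see one circuit repaying a surplus. Yet the genetic driver can also label the nerve cord, which probably causes the later drop. A tool named for one site may act at others that its name leaves out.

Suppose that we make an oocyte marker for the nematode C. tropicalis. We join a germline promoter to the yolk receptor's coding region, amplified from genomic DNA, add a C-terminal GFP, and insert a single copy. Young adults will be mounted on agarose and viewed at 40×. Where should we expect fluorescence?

The promoter's name, like the driver's, describes only part of what the tool may do. Here it is joined to introns, which can carry enhancers. Forecasting from the promoter alone risks listing too few tissues and discarding real signal as background.

In C. elegans, a single-copy germline construct encoding this oocyte protein can also be expressed in the intestine, possibly through intronic sites for gut GATA factors. Expect oocytes, then, and suspect the intestine, although in this species only a test can tell. Scan both strands of the introns, remembering that short motifs arise by chance. Image whole worms at long exposure, and subtract the gut intensity of age-matched untagged controls imaged identically. Treat a clear excess as probably real if it is confined to the GFP channel and recurs in independent insertions.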